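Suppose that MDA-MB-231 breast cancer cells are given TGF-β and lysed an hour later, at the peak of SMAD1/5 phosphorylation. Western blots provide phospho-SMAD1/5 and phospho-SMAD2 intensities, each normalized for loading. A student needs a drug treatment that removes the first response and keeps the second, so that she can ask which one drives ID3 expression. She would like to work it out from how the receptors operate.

Pair 1 µM LDN-193189 with a small amount of SB-431542, about 0.125–0.25 µM. The reason follows from where each band comes from.

TGFBR1 phosphorylates SMAD2 directly. It also activates ACVR1, which phosphorylates SMAD1/5. If this relay were the whole story, stopping ACVR1 would erase the SMAD1/5 band. Yet enough LDN-193189 to abolish a BMP response leaves part of the TGF-β response standing. Inhibited ACVR1 may still recruit SMAD1/5 for inefficient phosphorylation by TGFBR1, although this has not been proved.

Whatever the route, the remainder depends on TGFBR1. Blocking that kinase fully with 10 µM SB-431542 would sacrifice SMAD2 too. However, the SMAD1/5 output is the more sensitive of the two, so a dose 40 to 80 times lower can finish what LDN-193189 starts.

To locate that window, subtract the basal intensity and scale to the full response. For each band, the surviving fraction is (inhibited − unstimulated) / (TGF-β alone − unstimulated). Select the smallest SB-431542 addition that gives about zero for SMAD1/5 and close to one for SMAD2.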